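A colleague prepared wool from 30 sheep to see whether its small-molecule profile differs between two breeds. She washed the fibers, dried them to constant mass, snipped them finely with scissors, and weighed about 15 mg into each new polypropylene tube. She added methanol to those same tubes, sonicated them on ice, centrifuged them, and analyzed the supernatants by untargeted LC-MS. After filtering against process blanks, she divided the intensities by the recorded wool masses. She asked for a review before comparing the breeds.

Profiles like these arise from everything the solvent dissolves, whether it comes from the fibers or their container. The history of the tube therefore matters. When a hard, dry sample is milled with steel beads in plastic, the beads scratch the wall, and organic solvent added afterward extracts contaminants that can suppress real signals. That preparation calls for moving the dry powder to a clean tube and weighing the amount moved.

This wool was cut with scissors and placed in new tubes. No beads ever struck their walls, so an extra transfer would simply exchange one undamaged tube for another while losing some fibers. All the weighed wool was present during extraction, which also makes her recorded masses the correct denominators.

Her preparation can stand. Intact plastic and solvents still contribute some background, and her process blanks are the ordinary way to handle it. She should keep the features that reach at least three times their blank intensity, express them per milligram of dry wool, and proceed with the breed comparison.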